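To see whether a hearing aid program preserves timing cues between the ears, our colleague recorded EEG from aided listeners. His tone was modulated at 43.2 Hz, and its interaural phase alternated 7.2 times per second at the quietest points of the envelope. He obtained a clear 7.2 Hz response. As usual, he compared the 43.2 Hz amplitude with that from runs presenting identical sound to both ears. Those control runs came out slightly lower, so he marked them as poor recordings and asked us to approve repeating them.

A periodic response that is not sinusoidal contains energy at multiples of its repetition rate. Here, six times 7.2 Hz is 43.2 Hz, so the alternation response shares a bin with the envelope response, however long the epoch.

With envelope amplitude A, harmonic amplitude H and relative phase φ, that bin reads sqrt(A² + H² + 2AH cos φ), or roughly A + H cos φ for small H. An aligned harmonic one tenth as large as A thus adds ten percent. A single phase change can briefly suppress the envelope response, but with steady alternation at these rates, a modest rise is the better expectation. His controls may be fine, and repeating them would probably reproduce the gap.

We recommend the following steps.

1. For new recordings, modulate at 79.2 Hz, eleven times the alternation rate. Harmonics should be weak that high, making the envelope response a fairer test of quality. The alternation response may grow too, though its signal-to-noise ratio may not.
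2. Mix in control trials whose phase jumps are equally large but identical at the two ears, so that each ear is disrupted equally in both conditions.
3. Reanalyze the present data in epochs of whole switching cycles, such as five seconds. Average the complex spectra first and take magnitudes last.
4. Plot all harmonics for both conditions, looking especially for alternation peaks at 36 and 50.4 Hz.
5. Set those peaks against the gap between conditions at 43.2 Hz, rather than the full amplitude. Comparable sizes make overlap credible. Do not subtract them, because φ is unknown.
6. In that event, report envelope encoding from the controls, and repeat only runs with high nonharmonic noise or excessive artifact rejection.

The frequencies certainly coincide, but this has not been shown directly to cause the rise. Rhythmic modulation of the envelope response could also yield neighboring peaks. The evidence is mainly from older adults, a 500 Hz carrier and one mastoid channel, so he should pilot both rates through the aids.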